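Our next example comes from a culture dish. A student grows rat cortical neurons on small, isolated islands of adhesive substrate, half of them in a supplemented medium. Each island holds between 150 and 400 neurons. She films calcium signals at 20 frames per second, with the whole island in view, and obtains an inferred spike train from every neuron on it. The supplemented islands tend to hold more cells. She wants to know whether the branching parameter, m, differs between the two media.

The usual approach is to put all recorded neurons into a multistep regression, and its weakness appears when those neurons are a fixed subset of a larger network and their spikes are summed into slow frames. That combination pulls m down, severely below roughly 100 neurons. We would then plot m against neuron count and compare everyone at one sufficiently large count.

But look at what she recorded. Each island is a complete network, and she has every neuron in it. Her frames are slow, yet there are no unobserved cells, and slow frames alone do not produce this bias. Her counts differ because the networks really differ in size. Discarding cells to equalise them would introduce the very subsampling we worry about.

So she goes ahead as usual. She sums all spikes on an island to get A(t), regresses A(t+k) on A(t), and fits the slopes to r_k = b·m^k over a common lag range spanning several autocorrelation times. She checks stationarity, confirms that shuffling time flattens the slopes, and compares the media using one m per island.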